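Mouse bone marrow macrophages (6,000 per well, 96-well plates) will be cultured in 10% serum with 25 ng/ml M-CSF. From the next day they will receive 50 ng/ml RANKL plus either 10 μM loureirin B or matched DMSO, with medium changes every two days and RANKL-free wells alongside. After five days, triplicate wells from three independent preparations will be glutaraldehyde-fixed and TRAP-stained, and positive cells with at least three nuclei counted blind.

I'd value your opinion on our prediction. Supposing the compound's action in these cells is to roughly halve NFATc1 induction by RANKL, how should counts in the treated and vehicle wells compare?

NFATc1 drives both TRAP expression and the fusion machinery, including DC-STAMP, so halving its induction acts on both features being scored. Because NFATc1 amplifies its own transcription, and a cell must fuse to reach three nuclei, counts need not fall in proportion.

Loureirin B could also lower counts by killing precursors or slowing their growth, since fusion depends on density. Explaining a large reduction that way would require substantial cell loss, and nothing given suggests this at 10 μM with serum and M-CSF present. Such loss would also show as a sparse monolayer, whereas inhibited differentiation leaves plentiful mononuclear cells. In either case, it would not reverse the predicted direction.

A second possibility is that vehicle cells merge into a few giant osteoclasts, making their count misleadingly low. That would require extensive fusion or die-off. Five days at this density and RANKL dose is a conventional endpoint, so an inversion is unlikely.

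Treated wells should therefore contain clearly fewer TRAP-positive cells with at least three nuclei than vehicle wells, and those that form should generally be smaller, with fewer nuclei. The reduction need not be exactly half, and RANKL-free wells should contain essentially none.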